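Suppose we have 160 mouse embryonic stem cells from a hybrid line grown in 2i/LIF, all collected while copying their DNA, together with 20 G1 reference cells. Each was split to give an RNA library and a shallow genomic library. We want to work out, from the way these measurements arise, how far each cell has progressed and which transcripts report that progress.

A quick Seurat run would probably mislabel most replicating cells as G1, its fallback when both human tumor signatures score negative. Keep those cells.

Replication doubles each copied region, so binned DNA coverage, corrected against G1, has two levels. A two-state hidden Markov model separates them. Copied regions only accumulate, so 100 × replicated bins / analyzed bins measures progress. Coverage flattens at both extremes, so retain 10–90%. Because the RNA shares each cell's score, fitting log expression against it with generalized additive models identifies markers. Derive them anew for each system, since they transfer poorly.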